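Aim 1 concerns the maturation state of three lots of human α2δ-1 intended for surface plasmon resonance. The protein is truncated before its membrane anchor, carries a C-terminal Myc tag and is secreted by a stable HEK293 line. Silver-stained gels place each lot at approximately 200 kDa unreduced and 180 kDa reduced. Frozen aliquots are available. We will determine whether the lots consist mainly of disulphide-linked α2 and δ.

The obvious analysis is to subtract the gel sizes and assign the missing 20 kDa to δ. We will not classify lots that way, because largely uncleaved protein of this type can show the same shift. Our provisional expectation is little cleavage.

Classification will instead depend on two measurements per lot. Anti-Myc blots of reduced and unreduced aliquots will cover both the main band and the 25 kDa region. Intact masses will come from linear-mode MALDI-TOF in sinapinic acid, after overnight incubation at 4 °C with or without 10 mM DTT and desalting.

We will call a lot mostly uncleaved if its reduced main band retains strong Myc signal and its paired masses agree to roughly 0.1 kDa. Faint 25 kDa signal will be noted as minor cleavage. We will call it mostly cleaved if Myc moves to the small band and the main species loses about 11 kDa plus glycans. Sequence mass, which excludes sugars, will not serve as a baseline.

Discordant lots will be retested after denaturing reduction. We will report categories, since neither measurement supports precise percentages.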